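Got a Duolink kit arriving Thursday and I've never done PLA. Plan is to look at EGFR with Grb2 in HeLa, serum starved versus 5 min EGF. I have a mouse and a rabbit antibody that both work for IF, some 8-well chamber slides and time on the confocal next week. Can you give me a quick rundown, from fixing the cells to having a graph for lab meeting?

Allow two days, and check that you have anti-mouse and anti-rabbit probes (one PLUS, one MINUS), detection reagents, wash buffers and mounting medium. Both antibodies must bind intracellularly, so your EGFR antibody should recognise the cytoplasmic domain.

1. Grow cells to 50 to 70% confluence and starve overnight. Use duplicate wells for starved and EGF, two stimulated wells for single-antibody controls, one without primaries and one for phospho-ERK IF to confirm stimulation.
2. Add 100 ng/ml EGF for 5 minutes at 37°C. Rinse in cold PBS, fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton for 10 minutes and wash.
3. Remove the chambers and outline wells with a hydrophobic pen, so about 40 µl covers each. Apply Duolink block for an hour at 37°C.
4. Add both primaries at their IF dilutions in the kit diluent, overnight at 4°C.
5. Wash twice for 5 minutes in Buffer A, then add the probes, each 1:5, for an hour at 37°C.
6. Wash as before and ligate for 30 minutes at 37°C (ligase 1:40).
7. Wash again and amplify for 100 minutes at 37°C in the dark (polymerase 1:80).
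8. Wash twice for 10 minutes in Buffer B, then for a minute in 0.01x B. Mount with DAPI.
9. Take 63x z-stacks at 0.5 µm steps with identical settings, choosing fields by DAPI to get at least 50 cells per condition.
10. Count dots per cell on maximum projections with Fiji's Find Maxima, using one threshold throughout. Plot individual cells with means and controls, saving statistics until you have three independent experiments.

Use a humid box throughout, since drying causes heavy background. Add enzymes just before use and bring wash buffers to room temperature.

Expect a clear increase with EGF. If dots merge, dilute the primaries further. If nothing changes despite good phospho-ERK, try 2 minutes of EGF, then another antibody pair.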